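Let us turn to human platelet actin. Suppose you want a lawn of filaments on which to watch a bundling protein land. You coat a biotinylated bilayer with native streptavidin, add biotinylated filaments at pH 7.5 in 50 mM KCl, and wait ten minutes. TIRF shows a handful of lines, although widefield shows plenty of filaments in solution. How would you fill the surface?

Raise the loading KCl to 0.5–1 M and allow ten minutes. Adding actin leaves the obstacle in place: native streptavidin and actin are both negative, and biotin cannot bind a pocket it never reaches. Salt screens that repulsion. Positive avidin needs the opposite treatment, about 50 mM, because high salt removes the attraction that delivers filaments. Neutravidin tolerates either condition. These rules are largely qualitative, so check a few salt concentrations with your platelet actin. Then test specificity separately with biotin-blocked linker, which should retain few filaments.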